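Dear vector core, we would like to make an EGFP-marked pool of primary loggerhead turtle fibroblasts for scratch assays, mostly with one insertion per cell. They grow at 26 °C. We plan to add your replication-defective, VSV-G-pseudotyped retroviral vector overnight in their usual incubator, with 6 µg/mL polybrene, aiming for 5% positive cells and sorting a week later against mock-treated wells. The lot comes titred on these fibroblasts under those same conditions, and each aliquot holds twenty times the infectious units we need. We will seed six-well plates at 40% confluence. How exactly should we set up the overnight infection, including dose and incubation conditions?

Will 26 °C spoil the infection? Cooler cells may take up vector and divide more slowly, and turtle cells might restrict it. But the titre was measured on these cells under these conditions. Those losses are already counted, so I see no reason to warm the cells or raise the dose.

What dose gives 5% positive cells? With random infection, it is about 0.051 infectious units per cell. Roughly 97% of positive cells should then carry one insertion. Uneven susceptibility would lower that somewhat, but singles should still dominate. What if you used the whole aliquot? That would give about one unit per cell. Around 63% would turn green, and about four in ten of those would carry multiple insertions. The surplus should stay out.

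Does volume matter? Two millilitres in a well stands about two millimetres deep. A particle diffuses less than a millimetre overnight, so many never reach a cell. The titre therefore transfers best at the depth and duration used to measure it.

Will there be enough cells? If a well holds 100,000, you get about 5,000 founders, or 30,000 per plate. That is a well mixed pool. Starting at 40% confluence leaves room for division, and a week should allow EGFP to appear.

I am confident you can proceed as planned. Count a spare well on the day. Multiply that count by 0.05 and divide by the titre in units per millilitre to get the vector volume. Mix it into complete medium with 6 µg/mL polybrene, matching the titration depth, typically 2 mL per well. Give mock wells the same medium and polybrene. Incubate at 26 °C in the usual incubator for the same overnight period as the titration, typically 16 hours. Replace the medium, split as needed, and sort on day seven.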